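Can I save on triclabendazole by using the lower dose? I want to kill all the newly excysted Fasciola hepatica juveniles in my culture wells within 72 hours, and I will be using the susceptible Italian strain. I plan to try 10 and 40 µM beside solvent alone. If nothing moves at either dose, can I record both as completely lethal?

You would roughly double the true kill at 10 µM. In these juveniles both doses abolish movement, but 10 µM kills about half and 40 µM essentially all.

Record stillness as motility inhibition. Then wash the same flukes and stain with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) for 20 minutes at 37°C in darkness. Green-only means viable and red-only means dead. Solvent wells should be green, and the 40 µM wells, your first choice of killed control, should be red. For essentially complete killing, use 40 µM.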